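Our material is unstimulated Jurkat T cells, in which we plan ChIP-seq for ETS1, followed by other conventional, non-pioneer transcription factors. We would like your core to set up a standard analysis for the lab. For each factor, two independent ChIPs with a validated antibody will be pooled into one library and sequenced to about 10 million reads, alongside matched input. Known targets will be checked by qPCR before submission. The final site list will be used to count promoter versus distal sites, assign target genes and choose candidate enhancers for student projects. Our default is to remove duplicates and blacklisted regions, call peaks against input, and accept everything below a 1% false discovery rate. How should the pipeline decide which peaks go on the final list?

The list must support both counting sites and choosing individual enhancers, so false peaks and missed peaks both matter.

Duplicate removal and blacklisting handle amplification and recurrent mapping artefacts. Matched input accounts for Jurkat copy number and much of the shearing bias. Antibody validation and qPCR show that the ChIP works at strong sites, but say little about marginal ones. Likewise, a 1% false discovery rate describes enrichment over a background model, and does not mean that 99% of peaks are reproducible binding sites.

Two independent ChIPs could supply that evidence. However, pooling does more than combine material, because it erases which ChIP each read came from. A peak produced by one preparation becomes indistinguishable from a peak present in both, and splitting the reads afterwards tests only sampling noise. Keeping the ChIPs separate costs one extra library per factor.

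Tightening the cutoff is a poor substitute. At 10 million reads, weaker sites will lie near the threshold, and since ETS1 promoter peaks are expected to be stronger, stricter calling would preferentially discard distal sites. Demanding independent significance in two libraries of 5 million reads would do the same.

The biology offers another test. Non-pioneer factors bind mainly to accessible DNA, so a peak in closed chromatin is suspect. Accessibility cannot prove binding, since open regions also attract nonspecific signal, but it covers enhancers as well as promoters. One ATAC-seq or DNase map of unstimulated Jurkat cells, existing or newly made, would serve every factor.

The pipeline should therefore keep the default calling on combined reads and add two requirements. Index the ChIPs separately and require enrichment over input in each at a relaxed threshold, then require overlap with accessible chromatin. Peaks passing both form the final list, with promoter and distal counts reported as those detectable at this depth.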